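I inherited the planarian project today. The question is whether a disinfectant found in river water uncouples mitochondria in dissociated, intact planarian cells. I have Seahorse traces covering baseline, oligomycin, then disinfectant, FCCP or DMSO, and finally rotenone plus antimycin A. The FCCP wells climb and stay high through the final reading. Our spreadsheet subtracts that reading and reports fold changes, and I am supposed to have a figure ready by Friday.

I can't call that final reading non-mitochondrial, because FCCP worked and the inhibitors apparently didn't. Subtracting it could leave tiny or negative denominators. Such insensitivity has been reported in Echinococcus cells, but I must check planarians myself, comparing inhibitors with vehicle and verifying the stocks on mammalian cells.

If the trace stays flat, I'll skip the subtraction and calculate (after − before) / before around each well's test injection, comparing disinfectant with DMSO and FCCP. I'll also require reduced TMRE fluorescence, showing lost membrane potential, before calling it uncoupling.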